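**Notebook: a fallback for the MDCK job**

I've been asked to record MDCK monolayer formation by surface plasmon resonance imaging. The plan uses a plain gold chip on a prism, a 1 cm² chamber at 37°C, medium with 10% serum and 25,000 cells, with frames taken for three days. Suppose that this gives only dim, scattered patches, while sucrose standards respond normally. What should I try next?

Normal standards would clear the optics, which leaves the question of how the sample meets the sensor. This measurement is confined to a very thin layer above the metal. Whenever that is so, the amount of sample in the chamber matters only to the extent that it gets into the layer. Cells that touch at a few points barely register.

I would be relying on serum to make these cells flatten, and starting them far apart. The map could therefore understate how many living cells are present, and raising the camera gain wouldn't bring any of them closer.

The lead worth following comes from Caco-2 on gold nanocups, where a polyethyleneimine (PEI) film can improve attachment and signal over bare gold, poly-L-lysine and collagen IV. Seeding matters there too: 10,000 cells per well read sparsely and 20,000 stably. Not every lab finds the same, and I have different cells and optics, so I need my own comparison.

I'll coat chips for two hours at 37°C with a few PEI concentrations around 100 µg/mL, rinse twice with sterile water to remove toxic free polymer, and then take baselines in medium. Scaling from a standard 0.32 cm² well gives about 60,000 cells for my chamber. I'll run a bare chip at that density too, and adopt PEI only if it wins, at the lowest concentration that saturates the signal with healthy cells.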